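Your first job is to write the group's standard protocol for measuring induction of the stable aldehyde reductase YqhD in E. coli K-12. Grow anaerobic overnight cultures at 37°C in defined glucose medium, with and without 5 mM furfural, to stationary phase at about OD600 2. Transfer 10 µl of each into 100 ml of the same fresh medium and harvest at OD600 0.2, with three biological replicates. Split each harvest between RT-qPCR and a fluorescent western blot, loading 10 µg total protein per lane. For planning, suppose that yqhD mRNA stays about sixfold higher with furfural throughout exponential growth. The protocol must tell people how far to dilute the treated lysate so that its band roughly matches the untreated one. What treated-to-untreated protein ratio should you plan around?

A sixfold rise in mRNA need not give us sixfold protein, because a stable protein approaches its new level only as growth dilutes what was there before. So we should first ask whether the cells still carry much YqhD from stationary phase. Putting 10 µl into 100 ml is a 10,000-fold dilution, taking OD600 from 2 to 0.0002. Harvesting at 0.2 then allows a 1,000-fold increase, or about ten doublings. Only about 0.1% of the harvested biomass comes from the inoculum, so inherited protein should be negligible and YqhD should have reached its exponential-growth level.

Next, furfural may slow growth, which tempts us to predict extra accumulation of a stable protein. But we load equal total protein, and slower dilution applies to the rest of the stable proteome too. In balanced growth, YqhD's share of total protein equals its share of protein synthesis. If its message is sixfold more abundant relative to other messages and is translated similarly, we expect about sixfold more per lane, with no separate growth correction.

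Could the cells reduce all the furfural and switch the gene off before harvest? They can detoxify it, but our planning premise is that the mRNA stays elevated throughout. Altered translation is possible, though nothing here points to it or gives us a direction. Anaerobic growth does not compromise detection either, because the fluorescence comes from the antibody label and needs no maturation in the cells.

We can therefore plan with reasonable confidence around a treated-to-untreated ratio of 6 to 1. The protocol should say to equalise the lysates' protein concentrations, then mix one part treated lysate with five parts sample buffer. Equal volumes will put about 1.7 µg of treated protein beside 10 µg of untreated protein and should give roughly matching bands.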